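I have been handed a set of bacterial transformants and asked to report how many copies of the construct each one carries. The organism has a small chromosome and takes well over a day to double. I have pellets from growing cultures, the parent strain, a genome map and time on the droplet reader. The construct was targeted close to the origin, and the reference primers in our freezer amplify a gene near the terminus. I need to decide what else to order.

My first instinct is to use the freezer primers, but these cells were copying their chromosomes, so origin-proximal DNA will be overrepresented. Can I ignore that in such a slow grower? The excess depends on replication time divided by doubling time, and I only know the second. Another species' fork speed would be a guess. If replication is slow too, one copy could read around 1.5, and I would reject good clones.

So I need a single-copy reference within about 10 kb of the construct, outside the homology arms and absent from the vector. I will duplex the two, calculate λ = −ln(negative fraction) per channel, and report λ_construct/λ_neighbor.

I also need an assay for the empty insertion site. Running it against the neighbor in replicate parent cultures, harvested at the same stage, will give my single-copy range.

I cannot predict the positional bias here, so I will measure neighbor/terminus in parent and transformants. Clones reproducibly above my single-copy range get tested for backbone and extra insertions, and I will confirm structures by spanning PCR.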